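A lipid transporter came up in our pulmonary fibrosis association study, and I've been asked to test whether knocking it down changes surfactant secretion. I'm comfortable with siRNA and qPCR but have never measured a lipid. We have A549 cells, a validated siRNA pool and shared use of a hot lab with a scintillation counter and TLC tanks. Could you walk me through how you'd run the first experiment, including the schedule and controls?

I'd label with tritiated choline and measure the percentage of labelled phosphatidylcholine (PC) released.

On day 0, reverse transfect about 150,000 cells per well in six-well plates with 10 to 20 nM siRNA. Run targeting and non-targeting pools in triplicate, with and without stimulation, plus spare wells for qPCR. On day 2, add [methyl-3H]choline at 1 µCi/mL overnight.

On day 3, wash three times and rest the cells for 30 minutes in serum-free medium. Replace with 1 mL containing vehicle or 100 nM PMA plus 100 µM ATP, harvesting extra wells immediately for background. After three hours, spin the medium at 300 g for five minutes, save some for LDH to check leakage, and scrape the cells into methanol.

If knockdown needs longer, seed more sparsely and finish within about a week. Leaving A549s unpassaged for weeks to mature tends to lower secretion and increase cell death. The best day may vary with density and medium, so compare two or three harvest days if counts are low.

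Extract medium and cells separately in glass in a fume hood, finishing at 2:2:1.8 chloroform, methanol and aqueous sample. Wash the lower phase with fresh upper phase to remove free choline. Dry it completely, since chloroform quenches, then add scintillant and count. Divide medium counts by medium plus cell counts, expecting a few percent.

Practise on unlabelled cells first, and add 50 µg of carrier PC to improve recovery. TLC can wait, as most lipid label will be PC. A549s make little true surfactant, so repeat three times and confirm any effect in primary or iPSC-derived type II cells.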